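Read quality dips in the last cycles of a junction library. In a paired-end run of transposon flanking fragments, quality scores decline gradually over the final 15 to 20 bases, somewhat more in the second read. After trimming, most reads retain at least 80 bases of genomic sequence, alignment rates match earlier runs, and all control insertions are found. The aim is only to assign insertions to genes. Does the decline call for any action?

No action is needed. A gradual decline over the last cycles, somewhat worse in the second read, is normal for Illumina sequencing, as molecules within each cluster drift out of step and the signal weakens. Eighty bases of genomic sequence is ample for placing most insertions, and your unchanged alignment rates and complete recovery of controls show that nothing important has been lost.

Keep your current trimming and go on to gene assignment. The insertion coordinate comes from the boundary between transposon and genome, which normally lies early in the junction read, well away from the weaker bases. Trimming harder would only shorten useful sequence. Insertions in repeats or close paralogs may remain ambiguous, but that reflects the genome, so flag them by mapping quality as usual.

Save this quality report as a baseline. The pattern would be worth raising with the sequencing facility only if a later run dropped abruptly or much earlier, or if alignment rates or control recovery fell.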